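Chemically stimulated horse blood, mixed with luminol, glows brightest after nearly an hour as its neutrophils release oxidants. Several other mammals are reported to peak within fifteen minutes, and the difference is unexplained. A recording sized for them stops on the horse's upslope and makes its cells seem feeble.

In thick, cool spinal slices, the channel blocker ZD7288 can take ninety minutes to work, probably partly because it penetrates slowly. An exposure suited to thin, warm slices makes sensitive neurons appear resistant. Both measurements inherit a timetable from something faster, and so misread lateness as weakness.

Exercise.

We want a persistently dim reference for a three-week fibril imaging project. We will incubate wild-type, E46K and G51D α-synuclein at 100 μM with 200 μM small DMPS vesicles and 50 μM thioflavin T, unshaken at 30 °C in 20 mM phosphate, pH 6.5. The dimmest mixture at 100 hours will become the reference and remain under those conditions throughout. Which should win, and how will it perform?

Solution. A single early reading is being used to certify lasting inactivity. Such a test favours whichever candidate starts last, whatever it eventually does. Here 100 hours is ample for wild type, as a brief recording is for other mammals, while G51D resembles the neuron that has yet to feel the drug. Expect G51D to win and then fail as a reference.

The scale of that failure is peculiar to this system, and its cause is unknown. The mutants can spend 200–300 hours at baseline or on temporary plateaus, then outshine wild type fiftyfold or more. Before choosing any reference, program 600 hours and record at least 400, continuing here through the full three weeks. Keep wild type below 1% of the detector range so that saturation cannot imitate stability. Because steady fluorescence can conceal structural change, take a starting circular dichroism spectrum, then examine spare wells by spectroscopy and electron microscopy at 200, 400 and 600 hours.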